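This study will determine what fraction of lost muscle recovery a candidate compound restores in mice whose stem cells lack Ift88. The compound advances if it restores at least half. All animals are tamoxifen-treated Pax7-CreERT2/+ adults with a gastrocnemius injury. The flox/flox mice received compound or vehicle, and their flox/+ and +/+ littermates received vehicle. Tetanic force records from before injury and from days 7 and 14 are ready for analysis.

Normal recovery will be defined by the Ift88 +/+ mice alone. The flox/+ littermates will form a separate group, because removing one allele from muscle stem cells can itself diminish ciliation and regeneration.

The primary outcome will be day 7 force divided by the same animal's baseline. We will calculate the restored fraction as R = (T − K)/(C − K), where T, K and C are the means for treated knockouts, vehicle knockouts and +/+ controls. We will obtain a confidence interval by resampling mice within groups, and repeat the analysis for day 14.

Using all littermates for C would narrow the deficit and flatter the compound. If a fraction p of that reference were heterozygous, with a fraction h of the knockout deficit, R would be inflated by 1/(1 − ph). For illustration, p = 2/3 and h = 0.5 would turn a true 40% rescue into 60% and reverse our decision.

Because h is not well established, we will report (C − H)/(C − K), where H is the heterozygote mean. Its value will not change the reference group.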